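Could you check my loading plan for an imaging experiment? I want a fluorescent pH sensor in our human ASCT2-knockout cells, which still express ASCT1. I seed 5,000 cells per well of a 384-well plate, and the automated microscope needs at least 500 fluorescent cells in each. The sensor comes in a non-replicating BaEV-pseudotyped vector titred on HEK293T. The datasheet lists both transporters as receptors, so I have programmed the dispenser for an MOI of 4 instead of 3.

Expect only a handful of fluorescent cells per well. Your titre mostly reflects ASCT2, and human ASCT1 alone admits BaEV vectors roughly a thousand times less efficiently, even though it supports strong cell fusion. One third more vector cannot close that gap. Order the sensor with a VSV-G envelope, which needs neither transporter. If you must keep BaEV, first image a dose series on your exact clone, beside parental cells and cells lacking both transporters. Subtract that last group's background, and commit plates only at a dose that actually gave 10% positives.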